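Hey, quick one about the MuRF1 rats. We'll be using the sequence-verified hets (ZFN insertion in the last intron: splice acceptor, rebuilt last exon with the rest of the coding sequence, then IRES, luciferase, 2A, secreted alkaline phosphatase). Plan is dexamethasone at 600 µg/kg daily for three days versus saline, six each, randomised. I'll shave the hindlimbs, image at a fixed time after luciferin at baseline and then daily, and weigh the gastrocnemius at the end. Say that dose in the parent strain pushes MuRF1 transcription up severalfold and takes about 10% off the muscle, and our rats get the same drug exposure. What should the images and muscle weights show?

If this went wrong despite correct sequence and well-behaved saline animals, the first place I'd look is the targeted allele. Sequencing can't show that it splices properly or makes a normal amount of MuRF1, and a weak allele might blunt the atrophy you want to follow. But your design restores the full coding sequence, keeps the native promoter and translates the reporters separately through the IRES, so MuRF1 carries no fusion. The altered 3′ end could change message stability, but your hets also have an untouched copy. Even complete loss of the targeted copy would leave roughly half the normal supply, and dexamethasone also shrinks muscle through other degradation routes and reduced protein synthesis. Erasing the weight loss would take a much larger defect than this design is likely to cause.

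The other step I'd check is the conversion of transcription into detected light. IRES translation is relatively inefficient, tissue absorbs photons, and dexamethasone could alter translation or luciferin delivery. To hide the response, though, those effects would have to cancel a severalfold induction. Constant inefficiency largely drops out against each rat's baseline, the shaved hindlimb offers plenty of muscle near the surface, and losing 10% of it barely offsets the rise. Luciferase also turns over within hours, so daily imaging should keep up.

You should see hindlimb luminescence rise clearly above both baseline and the saline group, probably within the first day or two, and remain elevated during dosing. Roughly two- to severalfold is reasonable, though it needn't match the mRNA change exactly, while saline signals should stay about flat. Gastrocnemius should weigh about 10% less than in the saline rats, much as in the parent strain. Compare absolute weights or normalise to starting body weight, since dexamethasone also lowers final body weight.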